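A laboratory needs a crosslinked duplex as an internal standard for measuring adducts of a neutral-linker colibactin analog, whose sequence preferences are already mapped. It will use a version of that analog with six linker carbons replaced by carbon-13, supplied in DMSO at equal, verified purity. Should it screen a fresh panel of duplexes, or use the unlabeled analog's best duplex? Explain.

Model answer: Contaminants in a new preparation are the first concern, but its purity has been verified.

Altering a DNA binder and keeping its old target does resemble a risky move. If the alteration removes a group that attracts one site and excludes others, the preference can flip. This is probably why exchanging colibactin's charged center for a neutral linker can shift crosslinking from AT-rich to GC-centered sites.

That requires a change in the contacts with DNA, however. Here the comparison is between two isotopic forms of the same analog. Carbon-13 leaves charge, shape and hydrogen bonding effectively unchanged, so no recognition group is lost and the existing map applies.

The laboratory should use the unlabeled analog's best duplex under the established conditions, then purify and quantify the product as usual. A fresh screen would consume labeled material for no benefit.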